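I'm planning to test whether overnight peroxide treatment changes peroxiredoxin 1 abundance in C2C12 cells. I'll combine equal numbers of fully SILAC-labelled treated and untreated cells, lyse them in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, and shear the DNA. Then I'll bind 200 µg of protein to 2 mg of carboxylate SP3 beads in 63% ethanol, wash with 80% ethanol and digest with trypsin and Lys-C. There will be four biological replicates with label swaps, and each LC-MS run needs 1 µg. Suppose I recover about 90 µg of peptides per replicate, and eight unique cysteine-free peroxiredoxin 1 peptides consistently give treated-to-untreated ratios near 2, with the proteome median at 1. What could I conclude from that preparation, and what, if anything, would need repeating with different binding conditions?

Recovering 90 µg from 200 µg is a yield of about 45%, which might make you suspicious of binding from such a concentrated buffer with two detergents. But you combined the cells before lysis, and the instrument compares heavy and light versions of each peptide from that one tube. The beads cannot distinguish the isotopes, so ordinary losses reduce both signals together. You also have enough for about ninety injections per replicate.

For binding to distort the ratio, it would have to favour a form of the protein that treatment creates. That deserves a moment, because peroxide can turn peroxiredoxin 1 into disulfide-linked dimers or hyperoxidise it. However, you are denaturing in SDS and capturing by fairly indiscriminate solvent-driven aggregation. The proteome median cannot exclude a bias in one protein, but I would not expect those forms to differ twofold in capture, and a modest overall yield is no evidence that they do.

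Oxidation could more easily mislead you at the peptide level, since an oxidised cysteine escapes N-ethylmaleimide and its peptide appears at another mass. Your eight peptides contain no cysteine, so that explanation goes. Methionine oxidation or altered cleavage might shift one or two, but hardly all eight by the same factor. Their uniqueness excludes peroxiredoxin 2 as the source. Unlabelled protein from serum, or an overlapping ion, would stay in one isotope channel, so the apparent effect would reverse with your label swaps. And a median of 1 argues against unequal mixing or a general rise in protein per cell.

With that result across four replicates, I would be confident that the treated cells you harvested contain about twice as much peroxiredoxin 1. It would not tell you whether synthesis rose or degradation slowed, or whether the extra protein is active, but your question was abundance. Go ahead as planned. Nothing would need repeating with different binding conditions.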